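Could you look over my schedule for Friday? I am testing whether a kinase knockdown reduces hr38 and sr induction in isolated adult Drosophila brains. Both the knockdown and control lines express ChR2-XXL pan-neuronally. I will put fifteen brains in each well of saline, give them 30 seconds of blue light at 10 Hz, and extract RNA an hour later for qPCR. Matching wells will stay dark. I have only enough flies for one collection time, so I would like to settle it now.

Keep your 60-minute collection. An hour is too early when isolated brains are stimulated with high KCl, which induces these genes slowly and calls for roughly 90 minutes. You are firing the neurons with light, and taking the brain out of the head does not by itself introduce that lag. Start the timer at illumination, lyse each lit well together with its dark partner at one hour, and calculate induction relative to the dark wells within each line. Then compare the two lines, using hr38 as your principal readout.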